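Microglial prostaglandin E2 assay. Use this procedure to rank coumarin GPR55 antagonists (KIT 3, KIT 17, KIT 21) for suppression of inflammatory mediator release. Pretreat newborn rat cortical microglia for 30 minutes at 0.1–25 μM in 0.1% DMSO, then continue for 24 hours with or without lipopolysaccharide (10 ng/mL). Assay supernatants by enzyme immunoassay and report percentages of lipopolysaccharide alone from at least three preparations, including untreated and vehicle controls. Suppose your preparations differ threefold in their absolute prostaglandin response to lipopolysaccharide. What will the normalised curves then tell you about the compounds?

Your immunoassay responds to the prostaglandin E2 accumulated over 24 hours, which depends on cell number, arachidonate supply and enzyme activity. A threefold difference between preparations will mostly act as a scale factor, so dividing by each preparation's own lipopolysaccharide response removes it. For example, falls from 3,000 to 1,500 and from 1,000 to 500 pg/mL both give 50%.

Basal release does not necessarily scale in the same way. If it were 100 pg/mL in both examples, complete suppression of the induced response would leave about 3% in one and 10% in the other. That shifts the lower plateau slightly, but should not reorder compounds tested together in each preparation. Your untreated wells will show its size, and samples should be diluted into the standard curve's working range.

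Cell loss could also give a falling curve with no specific suppression at all, most plausibly at 25 μM. Halving the signal this way would take substantial damage, which a parallel viability measurement would reveal, and it is less likely to explain inhibition at low concentrations. Direct optical interference from the coumarins is unlikely because free compound is washed away before colour development.

The normalised curves will therefore give you a valid comparison of how potently and how completely the three compounds suppress prostaglandin E2 release, despite the threefold spread. Inactive compounds should stay near the lipopolysaccharide-plus-vehicle value, around 100%, while active ones fall with concentration. Rank them by half-maximal concentration where the curve supports a fit, and by maximal suppression at non-toxic concentrations, treating overlapping curves as ties. The ranking describes suppression of this mediator. It does not establish GPR55 as the cause, since inhibiting prostaglandin synthesis directly would give similar curves.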